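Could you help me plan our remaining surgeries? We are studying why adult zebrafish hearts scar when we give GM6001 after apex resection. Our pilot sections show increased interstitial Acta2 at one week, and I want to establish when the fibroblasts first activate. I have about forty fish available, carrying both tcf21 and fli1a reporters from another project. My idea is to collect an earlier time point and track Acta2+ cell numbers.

What stands out is that your Acta2 increase comes from resected zebrafish hearts given GM6001. In that setting, the added cells lack a col1a2 fibroblast reporter, so your time course could follow the wrong population entirely. Fibroblasts responding to resection induce postnb and fn1a/b without measurably gaining acta2.

Split your fish into five groups: uninjured, and drug or vehicle at three and seven days. Time activation by the abundance of tcf21+ cells and their postnb and fn1a/b expression, recording surface epicardium separately because it also expresses tcf21.

On adjacent sections, image both reporters with Acta2 and nuclei. Use fli1a to recognise endothelium, and treat vascular smooth muscle solely as a staining control. Sort approximately 650 cells per heart into tcf21-only, Acta2-only, both or neither. The fibroblast share is both ÷ (both + Acta2-only).

I expect very little overlap, but existing evidence relies on one reporter, making your line a useful check. Meanwhile, avoid naming these cells "myofibroblast-like" or blaming them for the scar.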